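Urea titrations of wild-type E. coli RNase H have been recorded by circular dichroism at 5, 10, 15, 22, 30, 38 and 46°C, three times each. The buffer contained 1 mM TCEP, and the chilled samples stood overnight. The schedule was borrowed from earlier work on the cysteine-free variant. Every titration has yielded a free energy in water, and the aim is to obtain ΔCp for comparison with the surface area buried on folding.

This construct retains its cysteines, and two of its temperatures lie below 15°C. In that range the wild type's apparent ΔG reaches a plateau. The effect depends on one cysteine and survives both TCEP and overnight equilibration, so the variant's schedule cannot simply be carried over.

To see the consequence, start with the measurement. A titration gives an unfolded fraction f, and −RT ln[f/(1 − f)] is extrapolated to zero urea. This is a true free energy only if two states suffice.

Let Ts be the temperature of greatest stability, where ΔS is zero and the enthalpy is ΔHs. Integrating a constant ΔCp gives an enthalpy of ΔHs + ΔCp(T − Ts) and an entropy of ΔCp ln(T/Ts). In kelvin, these combine as:

ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)].

The drop from the peak is thus approximately ΔCp(T − Ts)²/(2Ts). Taking ΔCp near 3 kcal/mol/K and a peak near 22°C, ΔG should lose about 1.2 kcal/mol between 15 and 5°C. A plateau loses nothing, and the fit accommodates that by shrinking ΔCp. The procedure follows from this.

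1. Fit the five temperatures from 15 to 46°C.
2. Predict the 5 and 10°C values. Omit and report those lying systematically off the curve beyond replicate and prediction uncertainty, and retain any that agree.
3. Refit with lower limits of 5, 10, 15 and 22°C. Expect ΔCp to increase and then steady once the plateau is excluded.
4. Add a thermal midpoint as ΔG = 0 only if cooling restores at least 80% of the signal.
5. Bootstrap within temperatures for an interval. Show the residuals and cutoff dependence too, because resampling cannot expose a wrong model.

The plateau is attributed to a departure from two-state behavior, though its mechanism is unknown. It does not establish extra stability in the cold.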